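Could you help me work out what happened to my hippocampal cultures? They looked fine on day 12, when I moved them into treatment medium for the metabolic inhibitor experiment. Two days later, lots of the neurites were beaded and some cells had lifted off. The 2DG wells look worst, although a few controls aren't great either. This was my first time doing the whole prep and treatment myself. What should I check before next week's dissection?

My best bet is that the medium change injured the neurons and 2DG made it worse. By day 12, hippocampal neurons are sensitive to losing conditioned medium and to excitotoxicity, which causes beading and is aggravated by energy shortage. Next time, leave the medium on and add 2DG from a concentrated stock. If you must switch, use warm, CO2-equilibrated medium without added glutamate, one well at a time so that nothing dries.

Next, compare the two recipes. Missing B-27 or a shift in osmolality could hurt controls, and lower glucose makes 2DG much more toxic, even if you reduce the 2DG in proportion. These neurons can tolerate 20 mM 2DG in 10 mM glucose for days, yet die at the same ratio in 1 or 2 mM glucose. If yours was low, raise it to at least 10 mM, controls included. If damage persists, try 2DG at a tenth, a quarter and half of the glucose concentration.

Also look at where the damage is. Bad outer wells suggest evaporation, so fill the perimeter with sterile water. A bare patch where you pipetted suggests shear, while healthy cells peeling in sheets point to the coating, so make fresh poly-D-lysine and rinse it well.

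If you have spare wells, compare untouched cells, their own medium removed and returned, fresh treatment medium, and fresh medium with 50 µM D-AP5. Otherwise, include these next time. Damage from returning their own medium implicates handling, while rescue by AP5 indicates excitotoxicity.

Twelve healthy days suggest your dissection was fine, so I wouldn't change it.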